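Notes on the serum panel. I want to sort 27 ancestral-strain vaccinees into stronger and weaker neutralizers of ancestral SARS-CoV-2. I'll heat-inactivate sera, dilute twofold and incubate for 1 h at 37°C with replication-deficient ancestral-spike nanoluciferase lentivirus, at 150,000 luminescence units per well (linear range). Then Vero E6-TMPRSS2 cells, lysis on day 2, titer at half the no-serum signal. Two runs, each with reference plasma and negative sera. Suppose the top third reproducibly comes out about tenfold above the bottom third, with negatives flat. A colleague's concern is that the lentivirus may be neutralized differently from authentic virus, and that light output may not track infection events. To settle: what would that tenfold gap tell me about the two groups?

Let's follow the antibody from serum to light. Heating removes complement activity while leaving IgG largely intact. During the hour's incubation, antibody binds ancestral spike, matching the vaccine. Particles that escape enter through ACE2, with TMPRSS2 supporting the surface route, then reverse transcribe and express luciferase. With no onward spread, we are measuring one round of entry.

Could the lentivirus be neutralized differently? Its spike density and particle geometry differ from those of authentic virus, so absolute titers can shift. But to erase our gap, that shift would have to favour one group about tenfold. These polyclonal sera target the same spike, and pseudovirus and authentic-virus titers generally rank such sera similarly. Neighbours might swap places, but the outer thirds are very unlikely to.

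Could light misrepresent entry? Individual cells differ in brightness, but we average over many, within the linear range. Luciferase carried over in the stock could add a floor, although it would need to be a substantial part of 150,000 units to move the midpoint much, and would mainly compress inhibition. Serum could also act after entry, through toxicity or antiretroviral drugs. Flat negatives argue against a general serum effect, and an occasional treated donor would not explain a whole group of nine.

We can therefore read the gap as real: the top third has roughly tenfold greater serum neutralizing activity against ancestral spike-mediated entry, and would very likely neutralize authentic ancestral virus more strongly too. The exact ratio may differ there, and it doesn't mean tenfold greater protection, but the sorting stands.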